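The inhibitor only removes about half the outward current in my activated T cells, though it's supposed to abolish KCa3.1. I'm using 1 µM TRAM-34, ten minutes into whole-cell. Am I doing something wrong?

Probably not. Activated T cells also express plenty of Kv1.3, which 1 µM TRAM-34 largely spares, so losing half the total outward current is quite reasonable. That dose is about 50 times the IC50 for KCa3.1, and going higher starts to block Kv1.3 too.

I'd consider these explanations, in order.

1. The remainder is Kv1.3. Check your existing ramps for a resistant current that turns on above about -40 mV, or your steps for slow inactivation. Adding 10 nM ShK or 100 nM PAP-1 on top of TRAM-34 should remove it. Avoid charybdotoxin for this test because it blocks both channels.

2. Another current has developed during dialysis. TRPM7 runs up over ten minutes with low internal magnesium and rises steeply beyond +50 mV, and 2 to 3 mM free magnesium suppresses it. Swelling-activated chloride current rectifies more gently. Keeping the bath 10 to 20 mOsm above the pipette limits swelling, but dialysis alone may still activate it, so check whether the remainder falls with 10 to 20 µM DCPIB.

3. Leak is contributing. This gives a linear remainder reversing near 0 mV, so exclude cells in which it grows.

4. Too little drug is arriving. Suspect this if the remainder is voltage-independent and still reverses near the potassium equilibrium potential. TRAM-34 sticks to plastic, so dilute it freshly from DMSO into a glass reservoir, keep tubing short and allow three to five minutes for block.

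For the next recording, use a potassium aspartate internal with about 1 µM free calcium (10 mM EGTA and 8.5 mM CaCl2, pH 7.2), since low calcium leaves KCa3.1 only partly activated. Hold at -80 mV and ramp from -120 to +40 mV over 200 ms every ten seconds. Measure slope conductance between -100 and -60 mV, where Kv1.3 is closed. If TRAM-34 removes most of that, and the subtracted current reverses near the potassium equilibrium potential, your experiment is working and you can report that component as KCa3.1.

If you have no Kv1.3 blocker handy, holding near -10 mV between ramps will inactivate most of it.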